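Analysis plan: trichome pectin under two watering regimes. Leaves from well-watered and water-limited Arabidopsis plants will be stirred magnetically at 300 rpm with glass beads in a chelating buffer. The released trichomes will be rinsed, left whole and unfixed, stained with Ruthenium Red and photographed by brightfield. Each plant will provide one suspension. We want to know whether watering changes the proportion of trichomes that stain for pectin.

We will use our usual staining time. Gentle stirring calls for about an hour when the dye is Toluidine Blue O, because stirred trichomes take it up slowly, probably through being less injured than vortexed ones, and can falsely appear pectin-poor at 5 minutes. Our dye is Ruthenium Red, whose staining is not visibly affected by the release method, so no extension is needed. For each plant, we will divide the number of red trichomes by all trichomes examined, then compare these proportions between regimes, treating plants as replicates.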